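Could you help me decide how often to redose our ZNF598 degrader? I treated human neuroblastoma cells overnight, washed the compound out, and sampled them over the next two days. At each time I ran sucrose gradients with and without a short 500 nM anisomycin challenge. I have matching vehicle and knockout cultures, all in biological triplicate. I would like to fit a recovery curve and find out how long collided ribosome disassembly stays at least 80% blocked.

The usual approach would be to follow halfmers and free 60S as splitting products, but anisomycin generates halfmers without ZNF598. Including them could keep your curve below 80% even during complete inhibition, prompting needless redosing.

1. Build the curve from polysomes, 60S and 80S, because losing ZNF598 keeps the first high and both others low. Measure each as a share of total ribosomal absorbance, and plot halfmers on their own.
2. At every washout time, take Δ as the challenged share minus the unchallenged share.
3. Convert each to percentage block using 100 × (Δvehicle − Δdegrader)/(Δvehicle − Δknockout).
4. Average the readouts with a vehicle-to-knockout gap well beyond noise, provided they agree.
5. Estimate when each biological replicate falls through 80%, and redose before that range of times.

Watch for drifting unchallenged profiles, since altered translation can distort the curve. The score is still unvalidated for acute degradation and may not track protein recovery linearly, so confirm that the compound does nothing in knockout cells and test your chosen schedule directly.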